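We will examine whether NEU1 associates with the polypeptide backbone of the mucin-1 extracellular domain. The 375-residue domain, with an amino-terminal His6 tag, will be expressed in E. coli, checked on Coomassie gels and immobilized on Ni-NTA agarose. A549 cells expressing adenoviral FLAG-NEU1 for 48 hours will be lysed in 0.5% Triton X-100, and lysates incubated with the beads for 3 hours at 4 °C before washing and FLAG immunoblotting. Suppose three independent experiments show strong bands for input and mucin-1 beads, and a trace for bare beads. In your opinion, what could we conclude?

Because E. coli does not add mucin-type O-glycans, your bait presents the bare polypeptide, which suits the question. Bacterial expression, the tag or immobilization could in principle leave it unable to bind, but that would produce an empty lane. It cannot explain the strong band you describe.

The amounts also look workable. As rough estimates, 10 µg of a 40 kDa bait is 250 pmol, or 0.5 µM in 0.5 mL, while a few hundred micrograms of overexpressing lysate might supply 1 to 10 pmol of NEU1. The bait should therefore not run out. At an on-rate of roughly 10⁴ per molar per second, binding would take minutes, against the three hours allowed. That excess can capture fairly modest interactions, so band strength says little about affinity.

Could the nickel resin be responsible? Bare beads have at least as many free nickel sites as loaded ones, yet retain only a trace, so resin binding is far too small. An unrelated His6 protein would be a useful further check on general stickiness. A bridging protein is harder to exclude, since the lysate contains NEU1 partners such as cathepsin A, and even a fraction of a picomole of complex could give a good blot.

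You could conclude that FLAG-NEU1 in A549 lysates reproducibly associates with the mucin-1 extracellular polypeptide in vitro, and that mucin glycans, including sialic acid, are not required. Showing direct contact would take purified components, and the experiment leaves open how glycosylation affects the association in cells.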